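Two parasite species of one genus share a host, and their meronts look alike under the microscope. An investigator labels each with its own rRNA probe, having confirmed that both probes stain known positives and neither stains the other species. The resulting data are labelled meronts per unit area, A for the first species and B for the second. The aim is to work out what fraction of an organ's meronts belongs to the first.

Measure a third density, G, with a genus-wide probe on an adjacent section of every specimen. The need for it follows from how the counts are generated.

Let p be the first species' true share. If only two species are present and the genus probe detects them equally, they contribute pG and (1 − p)G to its count. Let the species probes label fractions r and s of those amounts. Then A = rpG and B = s(1 − p)G, so

A/(A + B) = rp/[rp + s(1 − p)].

In a mixed infection, this equals p only when r = s. Positive and cross-reactivity controls do not establish that equality, and losses can differ between specimens.

With G known, r ≤ 1 gives p ≥ A/G, and s ≤ 1 gives p ≤ 1 − B/G. The interval's width is U = 1 − (A + B)/G, the unassigned fraction. Allocating U proportionally would just assume r = s again.

To obtain these quantities, stain four consecutive thin sections for the first species, the genus, the second species, and morphology with haematoxylin and eosin. Count matching regions, omitting intravascular forms no larger than blood cells. Report A/G, B/G and U by organ, and estimate sampling noise from repeated genus sections.

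If U is indistinguishable from zero, the interval collapses and A/(A + B) serves. A clearly negative U calls for checking cross-hybridization and genus staining. A positive U requires the interval, and predominance requires a lower bound clearly above half.

Several single infections per species, processed alike, estimate r and s as species density over genus density. Use A/r and B/s only if the estimates are stable and the corrected densities sum to G. Failing that, retain the interval and consider another rRNA target.

This argument is algebraic and lacks experimental validation, so check its premises by genotyping for further species and comparing genus labelling with morphology.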